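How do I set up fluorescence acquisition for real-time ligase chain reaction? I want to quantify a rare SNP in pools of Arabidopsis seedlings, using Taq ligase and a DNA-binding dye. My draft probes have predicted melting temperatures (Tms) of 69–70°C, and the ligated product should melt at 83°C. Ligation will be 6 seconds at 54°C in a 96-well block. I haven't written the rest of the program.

Best answer: People usually fret about the dye lighting up unligated probe pairs, but your 13°C gap lets you melt those while keeping the product intact.

Doing so, though, adds an incubation to every cycle with a live enzyme in the tube. Whatever you call that incubation, side reactions can use it, and their products seed later rounds. Being above a Tm makes pairing rare without abolishing it.

For you, this means that Taq ligase probably keeps joining transiently paired probes during acquisition, even 5–10°C above their Tms and with no variant present. A generous hold chosen for smooth curves would pull wild-type wells earlier and bury your weakest positives. Ten unnecessary seconds can cost about threefold in both detection and quantification limits, although that figure has little testing behind it.

Make the hold as short as your instrument can reliably manage, which may be 15 seconds on one model and 30 on another. Take a few bases off the outer end of one probe per strand, aiming for 65–67°C, and check that the product still melts at least 10°C above the probes. Use a melt curve to find the hottest read that leaves the product double-stranded, then try one-degree changes. At each setting, run frequency standards and about 25 wild-type samples. Their mean threshold cycle minus ten standard deviations, read off the standard curve, is your quantification limit. Pick the setting where it is lowest.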